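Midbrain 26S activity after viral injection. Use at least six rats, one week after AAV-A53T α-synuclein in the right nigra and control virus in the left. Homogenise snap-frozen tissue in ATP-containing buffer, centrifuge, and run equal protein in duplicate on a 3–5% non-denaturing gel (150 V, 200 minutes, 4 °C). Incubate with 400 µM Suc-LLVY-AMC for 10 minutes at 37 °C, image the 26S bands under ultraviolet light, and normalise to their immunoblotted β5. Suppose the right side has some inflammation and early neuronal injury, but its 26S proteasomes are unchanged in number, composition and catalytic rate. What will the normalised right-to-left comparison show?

Let's write the measurement as a fraction. On top we have AMC fluorescence at the 26S bands, and underneath we have β5 in those same bands. We then divide the right-hand value by the left and ask whether inflammation or injury could move either term without changing the proteasomes.

The obvious candidate is another protease. Calpains can cleave Suc-LLVY-AMC, and injured tissue may contain more activated calpain and other chymotrypsin-like activity. In a whole-lysate assay, that could matter. Here, though, we separate the proteins before adding substrate. Singly and doubly capped proteasomes are roughly 1.5 to 2.5 MDa, whereas calpain is about 110 kDa and should run well away from them in this gel. Calpain also needs calcium, which the assay does not call for. To distort our result, an enzyme would have to migrate with the 26S complexes and supply an appreciable share of their fluorescence. That is unlikely, and ten minutes gives released AMC little time to spread from distant bands. A parallel gel treated with epoxomicin would confirm the bands' identity.

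Now we look at the denominator. Inflammation can replace β5 with the immunoproteasome subunit β5i, which cleaves this substrate but may be missed by a β5 antibody. That could inflate the ratio, but we have specified unchanged composition, so it does not apply. Extra inflammatory protein could slightly dilute the proteasomes in an equal-protein load, but that would lower activity and β5 together and cancel on normalisation.

We should therefore get a right-to-left ratio of about 1, with ordinary gel and blotting scatter and no consistent difference between sides. Provided both signals are in their linear ranges, the inflammation and early injury should not create an apparent change in 26S activity.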